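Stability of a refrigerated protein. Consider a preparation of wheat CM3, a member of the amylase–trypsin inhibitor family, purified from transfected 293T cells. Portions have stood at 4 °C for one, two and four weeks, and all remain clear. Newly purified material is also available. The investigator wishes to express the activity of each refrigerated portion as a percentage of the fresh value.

Measure inhibition of α-glucosidase, the best-supported readout for CM3 from human cells. The family name is a poor guide, since recombinant subunits from either human cells or Pichia may inhibit neither α-amylase nor trypsin, leaving no starting activity to lose. Incubate α-glucosidase with graded amounts of CM3, add a chromogenic substrate, and determine the concentration that halves the rate (IC50). The percentage remaining is 100 × IC50(fresh) / IC50(stored). Because this choice rests on little evidence, first establish that inhibition by fresh protein increases with dose.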